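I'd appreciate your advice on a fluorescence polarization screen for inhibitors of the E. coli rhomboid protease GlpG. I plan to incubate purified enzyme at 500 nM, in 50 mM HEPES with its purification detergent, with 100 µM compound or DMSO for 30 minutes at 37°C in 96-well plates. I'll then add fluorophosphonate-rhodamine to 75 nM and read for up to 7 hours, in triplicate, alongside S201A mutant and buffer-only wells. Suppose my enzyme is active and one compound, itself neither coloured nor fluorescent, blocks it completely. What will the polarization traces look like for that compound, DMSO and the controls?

You will probably see a raised baseline in every well containing detergent micelles, with DMSO climbing only modestly above it, or perhaps not distinguishably. The inhibitor should track S201A, but both may sit high enough that complete inhibition is hard to recognise. Buffer-only wells will also read high if they contain the detergent, and low if they do not.

Polarization reports how fast the dye tumbles, whatever is slowing it. Fluorophosphonate-rhodamine is fairly hydrophobic and can partition into micelles. A dodecyl maltoside micelle, for example, is roughly 50 to 70 kDa, so unreacted probe inside one already behaves much like protein-bound probe. At a typical 0.05%, there are several micromolar micelles, roughly ten times your enzyme concentration and far above your 75 nM probe. Reaction with Ser201 then moves the dye from one slowly tumbling particle to another. Subtracting the mutant trace cannot restore that lost range. How much remains depends on your detergent and its final concentration.

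Before screening, titrate detergent against probe alone, then compare wild type with S201A in a few detergents at the lowest concentrations that preserve activity. Confirm labelling on a fluorescent gel. Proceed when DMSO rises over hours towards a plateau while the mutant stays low and flat, with Z′ above about 0.5. Under those conditions, your inhibitor should give a clearly low, flat trace too.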